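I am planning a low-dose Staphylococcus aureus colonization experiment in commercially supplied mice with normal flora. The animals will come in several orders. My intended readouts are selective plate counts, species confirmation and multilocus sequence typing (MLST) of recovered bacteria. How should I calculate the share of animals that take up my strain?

Count only animals whose isolates match your stock by typing finer than MLST, and screen each order with nasal and fecal cultures before dosing. Supplied mice can harbor S. aureus of your sequence type, including ST8, and may yield only that resident, so failed inoculations can all appear successful.

Save baseline isolates, separate carrier cages, and house sham controls apart. Compare spa sequences from several colonies per animal with the stock and residents. If residents share your spa type, or baseline status is unknown, confirm matches with genomes or a validated strain-specific marker.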